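Does a cell-type label mark only the cells it is known for? The mouse reporter Pitx3-eGFP is used to collect dopamine neurons, yet it also lights up neighbours with little or no dopamine machinery. Their RNA enters the pool and is credited to dopamine cells. Any label trusted alone can merge populations this way.

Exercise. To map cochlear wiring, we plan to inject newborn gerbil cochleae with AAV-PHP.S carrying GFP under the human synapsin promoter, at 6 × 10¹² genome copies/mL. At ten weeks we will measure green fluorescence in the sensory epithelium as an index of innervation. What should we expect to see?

Solution. One label decides what counts as nerve, so any other cell expressing it will be counted too. The promoter corresponds to the midbrain reporter, and summed fluorescence to the pooled RNA. Glowing sensory cells would make innervation look denser than it is.

Under these conditions, the synapsin promoter does not confine expression to neurons. Expect most inner hair cells to be green, possibly because the local dose is high. Cut 220 µm sections perpendicular to the modiolus, the cochlea's central axis, to display hair cell rows with their neurons. Stain for GFP, calretinin for hair cells and parvalbumin for neurons. Count positive cells of each type, and trace fibres separately from hair cell bodies.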